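## An active extract can look inactive

Without competitor DNA, crude nuclear extract shows little uracil DNA glycosylase (UDG) activity on an immobilized oligonucleotide, even though it contains plenty of active enzyme. Adding more extract makes things worse. Cleavage is slight and inconsistent up to roughly 0.5 µg per well, and falls above that. Purified UDG works normally, so a good standard curve gives no warning, and you can waste sample or wrongly conclude that your cells lack the activity.

This happens with HepG2 extract. Watch for it whenever a crude extract acts on a small amount of surface-bound DNA, especially if the standards work but more sample gives no more activity.

## The extract blocks the reaction

Something in the extract stops UDG from acting on the substrate. After incubation with a high extract load, even excess purified UDG fails to remove the uracil. The likely explanation is that other nuclear proteins bind the oligonucleotide and cover the lesion, although an extract component could instead inhibit the enzyme itself. The remedy is the same either way.

## Add herring sperm DNA from the start

Include 1 µg/ml herring sperm DNA in every sample and standard. This dose works in wells coated with 100 µl of 0.5 nM oligonucleotide. It greatly increases the activity measured in extract without inhibiting purified UDG.

With competitor, UDG activity is proportional to extract up to at least 4 µg per well for this cell line, and 10 µg for peripheral blood mononuclear cells. Dilution is no substitute, because UDG is hard to detect without competitor even at low loads. Assays of purified UDG alone do not need competitor.

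## Other enzymes and extracts

Alkyladenine glycosylase activity is also proportional up to at least 10 µg per well with competitor present. Some other repair assays, which need less than about 0.5 µg of extract per well, work without competitor. Whether the block at higher loads carries over to other enzymes, extracts or substrates is uncertain, so check before trusting a low reading.

On one plate, run several extract loads, from below 0.5 µg to your highest, with and without competitor, alongside purified enzyme and lesion-free substrate controls. If competitor raises lesion-specific cleavage without shifting the standards, keep it in every well and choose a load where activity is proportional to extract.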